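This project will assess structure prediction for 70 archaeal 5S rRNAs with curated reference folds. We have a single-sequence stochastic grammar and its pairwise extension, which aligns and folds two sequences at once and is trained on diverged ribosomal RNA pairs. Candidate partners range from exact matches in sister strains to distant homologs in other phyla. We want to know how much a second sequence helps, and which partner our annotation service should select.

Exact matches will be analyzed separately, because they cannot be assumed to reproduce single-sequence accuracy. A grammar that associates conservation with pairing can overpair fully conserved inputs.

Both grammars will share training structures. Every target will be folded alone, against itself, and against diverged partners, with only the target scored.

The primary contrast will be positive predictive value (PPV, correct/predicted pairs) in self-comparison versus solitary folding. Sensitivity (correct/reference pairs) will be reported beside it. We anticipate level sensitivity and a PPV deficit approaching ten points. An increase in sensitivity/PPV with level sensitivity will count as overcalling, whereas a substantial sensitivity loss will trigger a software audit.

Because this expectation has narrow support and an unconfirmed mechanism, we will also examine our emissions. We will divide the probability that a base pair is unchanged by the product of the corresponding probabilities for two unpaired bases, treating values above one as suggestive.

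The service will prefer partners of 55–80% identity, adjusted after binning accuracy by identity. Targets having only exact matches will be folded alone.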